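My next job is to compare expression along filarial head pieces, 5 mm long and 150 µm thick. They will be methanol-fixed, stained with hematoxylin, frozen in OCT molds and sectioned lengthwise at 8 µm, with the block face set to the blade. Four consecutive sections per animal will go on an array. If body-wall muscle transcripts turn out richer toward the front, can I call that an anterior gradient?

I would be treating distance along a slice as distance along a slender, layered object, having oriented only its packaging. If the object slopes even slightly, moving along the slice also means moving through its layers, and the two trends become confounded.

Here 1° changes the depth by 87 µm from end to end, more than the worm's radius. My four sections could graze the muscular wall in front and pass through internal organs behind. That would mimic a gradient, and the opposite slope could hide one. So I couldn't make the claim from these sections.

I need the worm itself in the cutting plane, whatever its position in the mold. I'll section plain OCT flat on the chuck, lock the head and mark the rotation. Then I'll re-embed the cold piece on that surface, with old OCT removed and its whole length touching, and freeze it at once under a little chilled OCT. After reseating at the mark, I'll collect the full series, confirm that both ends arrive within a few sections, and compare front with back at matching depths.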